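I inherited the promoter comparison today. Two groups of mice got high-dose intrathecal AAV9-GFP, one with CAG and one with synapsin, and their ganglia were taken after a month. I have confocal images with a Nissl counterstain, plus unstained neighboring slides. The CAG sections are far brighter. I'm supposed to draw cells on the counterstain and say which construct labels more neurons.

That brightness worries me. Intensely expressing neurons can lose Nissl staining, so I could penalize the stronger promoter. After outlining N neurons blind and finding P positives, I'll search unsaturated GFP images for A extra positives with neuronal morphology and nuclei. Each mouse gets both 100 × P/N and 100 × (P + A)/(N + A), since the correction is unvalidated and may change little.

Dead neurons would escape both counts. I'll therefore grade coded hematoxylin and eosin slides for satellite cell nodules, and wherever lesions appear, I'll say I counted only surviving neurons.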